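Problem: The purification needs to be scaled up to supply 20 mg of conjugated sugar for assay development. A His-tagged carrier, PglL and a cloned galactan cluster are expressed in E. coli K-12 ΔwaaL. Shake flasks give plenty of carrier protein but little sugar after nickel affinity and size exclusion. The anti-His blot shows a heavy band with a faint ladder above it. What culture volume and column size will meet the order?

The usual answer is to divide the target by the current yield and buy resin to match. That builds poor conversion into the process, because unmodified carrier also fills a nickel column.

First quantify an unsaturated blot. Conversion is G/(G+U), where G is the whole ladder and U is the unmodified band, both corrected for background. Confirm the ladder with glycan-specific serum and a control lacking PglL.

If conversion is low, test the host before ordering anything. K-12 makes no O-antigen, but its remaining O-antigen genes can hinder foreign glycosylation even without WaaL. Delete wbbH through wbbL by Lambda Red, excise the marker and keep wecA. Check beforehand that your pathway borrows none of the five genes. Compare both hosts with identical plasmids and induction.

In a responsive system, sugar yield can rise roughly tenfold, although the evidence covers few systems. Calculate culture volume from purified conjugate sugar per litre in the final host, and size columns from the same pilot. If conversion stays low, examine glycan supply and expression balance.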